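A researcher studying gene regulation would naturally assume that a site missed by two binding surveys is unoccupied. But surveys that capture a protein and its attached DNA with antibodies tend to overlook the same sites near gene starts, possibly because transcription machinery gets in the way. Directly controlled genes are then labelled indirect.

In general, a second negative is informative only insofar as it could have escaped whatever caused the first.

**Exercise**

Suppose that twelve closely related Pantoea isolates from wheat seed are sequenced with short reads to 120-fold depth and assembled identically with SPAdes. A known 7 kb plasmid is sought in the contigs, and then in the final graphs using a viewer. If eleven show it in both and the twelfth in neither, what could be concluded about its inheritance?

**Solution**

The two searches examine products of a single data reduction, and neither can recover what that reduction threw away. They match the two surveys, with assembly in place of antibody capture. An overlooked plasmid would be interpreted as an evolutionary loss that never occurred.

In E. coli, a standard SPAdes run can leave no contig or graph node for a plasmid that is reconstructable from its reads. Removal of sequence with unusual coverage is a plausible, unproven explanation. Good depth and success in related isolates give no guarantee, so suspect the same here, and conclude nothing about inheritance before consulting the reads.

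Map the twelfth isolate's trimmed reads to a reference combining its assembly and the plasmid. Divide covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth. A carrier should give nearly complete breadth and a ratio resembling the other eleven. If it does, count it as positive and attempt reconstruction with plasmidSPAdes.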